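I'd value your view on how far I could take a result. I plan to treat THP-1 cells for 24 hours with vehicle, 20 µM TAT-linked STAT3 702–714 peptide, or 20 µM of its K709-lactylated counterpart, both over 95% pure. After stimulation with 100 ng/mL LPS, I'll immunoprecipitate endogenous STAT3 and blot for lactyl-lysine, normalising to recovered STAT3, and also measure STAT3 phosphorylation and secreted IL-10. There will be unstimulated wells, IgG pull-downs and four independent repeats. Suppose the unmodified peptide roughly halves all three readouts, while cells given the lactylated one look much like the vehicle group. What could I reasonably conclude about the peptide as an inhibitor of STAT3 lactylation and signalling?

My first thought is whether 20 µM of a cationic TAT peptide could dampen these cells whatever its cargo. But your lactylated peptide carries the same tag, at the same dose, for the same time. If the tag or peptide load were responsible, it should suppress the readouts too, and in your scenario it doesn't. Lactylation removes only one positive charge and leaves the arginine-rich tag intact, so a loss of uptake large enough to erase the effect is unlikely.

Normalising to recovered STAT3 means the weaker lactyl-lysine signal reflects less modification per protein, while phosphorylation and IL-10 show that signalling falls alongside it. That pattern fits competition for the lactylating machinery, although these readouts don't establish the mechanism or the order of events.

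With consistent repeats, you could reasonably conclude that the peptide inhibits STAT3 lactylation, STAT3 phosphorylation and IL-10 secretion by about half in LPS-stimulated THP-1 cells, and that this activity comes from the STAT3 sequence and is lost when its K709 is already lactylated.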